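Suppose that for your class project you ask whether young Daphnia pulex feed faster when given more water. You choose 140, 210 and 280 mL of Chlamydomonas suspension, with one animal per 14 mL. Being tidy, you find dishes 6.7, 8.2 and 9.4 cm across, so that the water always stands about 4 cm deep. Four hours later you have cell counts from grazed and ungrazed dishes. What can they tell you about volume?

A plankton ecologist would go straight to those diameters. With depth fixed, depth divided by diameter slides from about 0.60 to 0.49 to 0.42. Your biggest treatment is also your flattest.

Why care? Give Daphnia the same volume in a flatter shape and they generally clear more of it. In tall, narrow water they spend longer climbing against gravity and pause more often, probably finding less food. So widening can make extra volume look helpful, and deepening can make it look harmful. All this happens with oxygen and ungrazed algae unchanged, which is why your controls won't rescue you.

Let's rebuild the project. First, and above all, pick one ratio r of water depth to internal diameter, borrowing it from any assay you hope to compare with. The diameter in centimetres is (4V/(πr))^(1/3), with V in millilitres, and the depth is r times that. At r = 0.4, your dishes become 7.6, 8.7 and 9.6 cm wide.

Second, notice that depth now varies. Scaling this way is logical but hasn't been directly tested, so add a series at r = 0.8 and test whether volume and ratio interact.

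Third, give each geometry about six grazed and six ungrazed dishes. Keep animal size, stocking density, starting food and occasional mixing alike.

Fourth, compute V × ln(Cc/Cg)/(Nt). Here Cc and Cg are the final ungrazed and grazed densities, N counts the animals, and t is the duration.

Fifth, verify that oxygen and ungrazed counts match between shapes. If you have cameras, film from two directions at right angles and take speed as all distance over all time, pauses included.

Finally, before replacing anyone's standard dish, run old and new together. Our knowledge comes from juveniles of two species in a few centimetres of water, and a directional lamp or the smell of fish could change the picture.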